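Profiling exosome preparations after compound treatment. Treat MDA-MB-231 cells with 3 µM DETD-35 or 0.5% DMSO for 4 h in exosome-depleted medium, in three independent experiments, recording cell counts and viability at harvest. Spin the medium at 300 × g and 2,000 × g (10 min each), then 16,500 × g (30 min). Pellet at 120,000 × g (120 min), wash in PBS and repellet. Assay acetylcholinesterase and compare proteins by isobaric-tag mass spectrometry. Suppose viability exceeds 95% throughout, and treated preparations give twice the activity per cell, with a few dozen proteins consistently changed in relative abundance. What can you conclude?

If this result turned out to be wrong, I would first suspect material from damaged cells in the final pellet. Viability counts miss cells that have already disintegrated, and small membrane fragments can sediment with exosomes. However, your three clearing spins remove cells and most large debris, and the wash reduces soluble cytoplasmic protein. Treatment lasts only four hours, viability stays above 95%, and cell counts would reveal substantial loss. A little lysis could still contribute, but enough to double the recovered material should shift a broad range of abundant cellular proteins. A few dozen consistent changes fit that explanation poorly, unless they prove to be mainly histones, ribosomal proteins or endoplasmic reticulum proteins, which you can check in the existing data.

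The other step your controls cannot see is the conversion of enzyme activity into vesicle number. Acetylcholinesterase is not specific to exosomes, and some activity can come from depleted serum. Both arms receive the same medium, so that background would tend to shrink a difference. It could produce a doubling per cell only if the treated cultures had about half as many cells, which is unlikely after four hours and would be obvious in your counts. More enzyme per vesicle remains possible, though, so the assay does not give an exact fold change in particles.

You can conclude that DETD-35 roughly doubles the acetylcholinesterase activity recovered per cell in the exosome-enriched fraction and reproducibly alters that fraction's protein composition, with cell breakage an unlikely main cause. This is consistent with increased release of small extracellular vesicles with altered cargo. Report the protein changes as relative abundances within the preparation. Claiming twice as many vesicles would require particle counts, and claiming specifically endosomal origin would require separate evidence.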